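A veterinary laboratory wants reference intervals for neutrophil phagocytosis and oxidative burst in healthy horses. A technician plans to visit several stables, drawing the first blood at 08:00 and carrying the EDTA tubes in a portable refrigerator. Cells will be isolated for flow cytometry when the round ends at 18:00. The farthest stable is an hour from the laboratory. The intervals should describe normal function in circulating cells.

Neutrophils keep dying after collection, even in refrigerated blood.

**Why is this round unsuitable?** The intervals could describe storage injury. In cattle, roughly a third or more are apoptotic after twelve hours, and citrate dextrose tubes offer no advantage.

**How should it be rescheduled?** Deliver each stable's samples separately, starting isolation within three hours of its first draw. An hour's travel plus 40 minutes for handling and slack allows 80 minutes of sampling.

**Is that limit established for horses?** No, it comes from limited cattle evidence. Compare fresh and three-hour paired tubes, counting neutrophils negative for both annexin V and propidium iodide as viable.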